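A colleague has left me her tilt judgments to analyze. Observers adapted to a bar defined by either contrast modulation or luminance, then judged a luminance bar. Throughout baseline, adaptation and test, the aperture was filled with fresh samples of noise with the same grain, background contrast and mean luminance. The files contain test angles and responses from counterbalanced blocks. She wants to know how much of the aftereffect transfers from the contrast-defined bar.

Transfer can look falsely small when a textured adaptor gives way to a test on blank gray, since changing the background itself weakens aftereffects. Here, statistically identical noise surrounds every bar, so that concern does not apply and I can use the standard analysis. I will fit logistic curves for each observer, subtract the baseline midpoint from each adapted midpoint, and compare the two adaptors' shifts within observers. I will report both in degrees with confidence intervals, adding the cross-class to within-class ratio if its denominator is clearly above zero.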